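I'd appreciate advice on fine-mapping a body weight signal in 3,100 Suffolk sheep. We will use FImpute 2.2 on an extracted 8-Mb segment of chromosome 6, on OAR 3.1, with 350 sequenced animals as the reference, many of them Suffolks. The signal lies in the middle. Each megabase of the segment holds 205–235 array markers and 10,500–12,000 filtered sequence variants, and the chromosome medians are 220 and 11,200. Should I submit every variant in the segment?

You can submit the full set. I would consider holding some back if the input included a stretch where sequence variants were unusually plentiful and array markers scarce. Haplotypes are hard to separate in such places, and FImpute may return poor genotypes or abandon the job. Your counts settle that question, because every megabase is close to the median on both measures. Difficult regions elsewhere in the genome are outside your input and cannot interrupt it.

Proceed in the ordinary way. Match positions and alleles between the array and sequence files, build the map, and impute the segment in one piece. Keep all eight megabases so that the signal has flanking markers on both sides.

Estimate accuracy as you normally would, by leaving out a fifth of the sequenced Suffolks at a time, hiding their non-array genotypes and seeing how well those are recovered. Then test body weight with a mixed model that accounts for relatedness and flock, taking the customary care with rare alleles and tightly linked variants.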